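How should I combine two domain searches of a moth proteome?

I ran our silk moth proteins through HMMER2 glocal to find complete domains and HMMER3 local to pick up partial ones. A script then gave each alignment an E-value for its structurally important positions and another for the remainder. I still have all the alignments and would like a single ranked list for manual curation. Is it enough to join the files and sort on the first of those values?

Sorting the joined files and drawing one line is the usual approach, but it assumes that a rescored E-value means the same thing in both. Wrong-superfamily hits reported by HMMER3 tend to look stronger. At 0.1, expect around four in five to survive, along with about half of HMMER2's. The essential fix is to measure a separate threshold for each program.

1. Check your fold-critical positions against DSSP secondary structure. For models without structures, combine conservation, predicted secondary structure, complexity and globularity, weighting each by its best true-positive rate minus false-positive rate on known structures. Set aside models with no such positions.
2. Take SCOP sequences and map each superfamily to every corresponding model. Search the whole library with both programs, using your moth settings. Hits to other models are negatives.
3. Divide each score into fold-critical and remnant sums, and convert both to E-values with the model's calibration and your database size.
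4. Separately for each program, compute FPR(t), the share of reported negatives with fold-critical E ≤ t. Pick t for your target rate. For 1%, anticipate something near 1e-6 in HMMER2 and 1e-9 in HMMER3. These guides rest on little evidence, so use what you measure. Repeat for the fold-critical to remnant E-value ratio, where small values indicate core support.
5. Before filtering the moth hits, pair those to the same model that overlap by at least 90%. Calculate (1 − FPR) × model coverage for each hit, taking FPR at its E-value, and average across the two programs, with zero for a missing hit. Rank on this average, which discounts fragments, and flag which hits pass their own program's threshold.
6. Test sensitivity and error rates on superfamilies withheld from calibration, and examine strong negatives for real structural resemblance.

Report counts as well, since HMMER2 can pass more false hits simply by reporting more. This FPR does not tell you what fraction of your final list is wrong.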